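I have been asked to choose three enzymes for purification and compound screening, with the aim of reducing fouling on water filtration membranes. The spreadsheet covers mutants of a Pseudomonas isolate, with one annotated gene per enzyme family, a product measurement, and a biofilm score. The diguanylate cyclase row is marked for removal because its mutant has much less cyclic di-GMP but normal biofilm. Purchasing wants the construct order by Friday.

The usual way would be to rank the rows by biofilm loss and discard this one, but that treats one gene as a whole family. The mutant tells me which cyclase supplies much of the bulk pool. Another could contribute little and still control biofilm. I could discard a good target, or keep it and purify the wrong protein.

I will hold that order and work through the following steps.

First, I will search our isolate's genome by protein similarity, list every enzyme able to make the product, and establish which copy the mutant lacks. The other rejected rows need the same search.

Second, I will test a mutant of each paralog, measuring product and biofilm separately. This matters most: a mutant with normal cyclic di-GMP stays in. Nor will I rank copies by activity in vitro. If no single mutant loses biofilm, I will test combinations.

Third, I will match passage history and any phase variants, and compare fresh with passaged cultures, since these can shift biofilm by themselves.

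Fourth, if an inhibitor verified against each purified isoform is available, I will choose a dose from dose-response and growth curves, then give every strain inhibitor or vehicle.

Fifth, I will fit biofilm = genotype + treatment + genotype × treatment by two-way ANOVA, with Tukey comparisons. The relevant mutant should resemble the treated parent and fall no further with treatment, provided it sits above the assay's floor. A further fall suggests another target.

Finally, I will confirm by complementation and order the isoform that controls biofilm. The family leaves the list only after every copy is covered.

Evidence for this split between product and phenotype is limited, and labs disagree, so these mutants must show whether it holds here. Performance on real membranes will need its own test.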